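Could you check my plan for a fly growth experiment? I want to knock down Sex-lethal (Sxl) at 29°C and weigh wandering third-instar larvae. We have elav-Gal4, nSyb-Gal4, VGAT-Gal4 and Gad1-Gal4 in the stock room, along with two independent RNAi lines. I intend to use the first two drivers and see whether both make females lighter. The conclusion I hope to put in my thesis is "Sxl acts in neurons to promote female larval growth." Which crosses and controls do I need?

Your two pan-neuronal drivers suit that conclusion.

Agreement between drivers becomes misleading when it is used to name a type of neuron. In third-instar larvae, for example, the characterised VGAT-Gal4 line includes the growth-regulating insulin-producing cells (IPCs), Gad1-Gal4 does not, and both overlap only partly with GABA staining. Matching weights from that pair would not establish a GABAergic requirement. Your sentence, however, says only "in neurons". IPCs are neurons too, so it holds whether they or other neurons are responsible.

1. Cross elav-Gal4 and nSyb-Gal4 separately to each RNAi line. Independent hairpins guard against off-target effects, and a second driver guards against the quirks of one insertion.
2. Cross each driver to the RNAi background stock, and each RNAi line to the driver background. These give you driver-only and RNAi-only controls.
3. Collect eggs over a few hours, and move equal numbers of newly hatched larvae into vials of the same food. Rear all genotypes together at 29°C, with several independent vials for each.
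4. Stain some female brains for Sxl alongside controls to confirm that the protein is reduced in neurons.
5. Collect larvae at the wandering stage, recording when each genotype reaches it. Separate the sexes by gonad size, since females are normally heavier and a shifting sex ratio would distort the mean.
6. Rinse, blot and weigh the larvae in the same way throughout, with the genotypes coded.
7. Compare each knockdown with both of its controls within each sex, treating vials as replicates. Test the interaction between sex and genotype if you also want to say that the effect differs between the sexes.

If knockdown females are consistently lighter than both controls, write that Sxl acts in neurons to promote female larval growth. Go ahead with the crosses as planned.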